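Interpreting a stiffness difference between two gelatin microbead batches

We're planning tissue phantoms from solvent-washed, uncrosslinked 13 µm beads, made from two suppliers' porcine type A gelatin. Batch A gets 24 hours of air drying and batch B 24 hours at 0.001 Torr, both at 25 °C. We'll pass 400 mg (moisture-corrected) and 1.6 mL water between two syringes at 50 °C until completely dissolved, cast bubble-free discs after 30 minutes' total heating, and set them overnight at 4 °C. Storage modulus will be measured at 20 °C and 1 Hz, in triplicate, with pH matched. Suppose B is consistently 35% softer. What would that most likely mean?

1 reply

Your batches differ in both supplier and drying, so the question is which could plausibly remove a third of the modulus after the beads have been melted and reset.

Concentration is one candidate. Gelatin modulus scales roughly with its square, so B would need about a fifth less gelatin than A. You correct for moisture, and any overlooked solvent should be greater in the air-dried beads, making A softer. Differences in bead porosity or helix content won't explain it either, because dissolving at 50 °C erases them. Thirty minutes at that temperature causes little hydrolysis, and both batches share the same pH and setting history.

The vacuum deserves more thought. Very thorough dehydration can form covalent links between gelatin chains, and swollen beads this small could pass between syringes looking like a solution while withholding material from the continuous network. That could give a softer disc. However, substantial dehydrothermal crosslinking normally takes temperatures above 100 °C or much longer drying. One day at 25 °C makes it an outside possibility, and if dissolution really is complete, there is no insoluble fraction to blame.

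The starting material needs no such special circumstances. "Porcine type A" specifies the animal and the acid pretreatment, but leaves Bloom strength and molecular weight distribution open. Shorter chains form fewer load-bearing junctions, and ordinary commercial grades easily span a 35% difference. Even equal Bloom ratings wouldn't guarantee a match, since Bloom is measured at 6.67% and 10 °C, whereas your gels are 20% and tested at 20 °C, closer to melting. Consistent triplicates would establish that the gap is repeatable without identifying its cause.

I would read it, with fair confidence, as supplier B's gelatin being a weaker gel former. Before attributing anything to drying, cast discs from both unprocessed powders using the same recipe. I expect most of the gap will already be there.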